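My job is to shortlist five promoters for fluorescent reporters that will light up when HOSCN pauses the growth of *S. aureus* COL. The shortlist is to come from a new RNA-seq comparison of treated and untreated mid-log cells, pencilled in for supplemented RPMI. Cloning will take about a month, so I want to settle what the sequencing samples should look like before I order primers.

I need RNA from cells that have actually paused, and the pencilled medium won't supply them. COL in supplemented RPMI has no notable delay even at 250 µM. Its transcription might still respond, but I would be choosing reporters for a stall from cells that kept growing. In LB, about 135–250 µM buys a recoverable pause of one to two hours.

So I'll split three independent LB cultures at an OD540 of 0.5, giving one side 176 µM fresh, enzyme-free, quantified HOSCN and the other matching buffer. I'll take RNA at 30 minutes and watch density for roughly four hours.

I don't want promoters that merely report dying cells, and a recovering curve could hide some death. Harvest counts must therefore hold at or above pretreatment counts. I'll also look for roughly 30-fold induction of the reductase gene *merA* on a Northern before sequencing.

Induction alone won't make a promoter specific to arrest, so these remain candidates. I'll pick the five from those strongly and consistently induced in the stalled LB cultures.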